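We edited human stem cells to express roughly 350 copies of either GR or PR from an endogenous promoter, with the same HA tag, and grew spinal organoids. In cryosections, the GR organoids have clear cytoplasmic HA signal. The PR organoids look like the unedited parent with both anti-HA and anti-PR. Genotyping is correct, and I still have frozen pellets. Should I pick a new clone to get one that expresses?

Images like these can arise either when a protein is missing or when fixed material offers too little accessible epitope. Both of your stains share that requirement, so their agreement does not settle the matter. Long polyPR in knock-in mice can escape both antibodies while remaining measurable after denaturation. The cause is unresolved, and applying this to organoids is an extrapolation, but your pellets let you check.

First, run quantitative RT-PCR with one primer spanning an upstream exon junction and the other in HA. This avoids the repeat and measures both edited alleles on equal terms.

Then do the decisive test. Homogenize a pellet in RIPA containing 2% SDS, sonicate, and centrifuge for 20 minutes at 13,000g at room temperature. Measure the supernatant by a sensitive PR sandwich immunoassay, using parental organoids for background and GR organoids for specificity.

If it is positive, keep the clone and describe polyPR as expressed but not localized. If it is negative, check assay sensitivity and repeat integrity before starting over.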